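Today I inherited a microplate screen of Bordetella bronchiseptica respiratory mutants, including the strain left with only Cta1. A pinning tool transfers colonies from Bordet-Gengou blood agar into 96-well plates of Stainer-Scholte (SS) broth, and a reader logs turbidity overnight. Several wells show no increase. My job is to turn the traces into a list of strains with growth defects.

I can't score those wells yet. Pinning makes the same jump from blood agar to defined liquid that stops Cta1-only cells in tubes, although they grow well after SS agar. I'll pin the array, wild type included, onto SS agar with matching supplement, wait for colonies, and inoculate wells at equal density from each agar. Strains failing both ways stay on my list. Those growing only from SS agar get marked as probably history-dependent and sequenced for suppressors. With just one background as precedent, I need that comparison for each mutant.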